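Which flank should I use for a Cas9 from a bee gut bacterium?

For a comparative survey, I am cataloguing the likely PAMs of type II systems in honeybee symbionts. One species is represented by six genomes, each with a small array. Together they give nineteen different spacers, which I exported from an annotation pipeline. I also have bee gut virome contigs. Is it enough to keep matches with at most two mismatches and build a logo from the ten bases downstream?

A logo made straight from that export could show the wrong stretch of DNA, and omit most real targets. Downstream is correct for Cas9, but small arrays are sometimes annotated with repeat bases left on every spacer. About three quarters of those bases will mismatch a true target. If they sit at the 3′ end, your flank also starts too late and skips some or all of the PAM.

Before searching, orient the arrays using a characterized related repeat. Within each repeat family, align the spacers by their first base, then by their last, and tally each column. Several almost invariant columns at an edge suggest leftover repeat. Cut where diversity resumes, restore the block to the neighboring repeat, and confirm that the internal copies agree. Leave a solitary conserved base in place. The error's frequency is not established, and six genomes can all share it, so this inspection is how you find out.

Now filter full-length matches outside CRISPR arrays, deduplicate them, and plot both flanks. List a motif backed by several spacers as predicted, pending an interference test.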